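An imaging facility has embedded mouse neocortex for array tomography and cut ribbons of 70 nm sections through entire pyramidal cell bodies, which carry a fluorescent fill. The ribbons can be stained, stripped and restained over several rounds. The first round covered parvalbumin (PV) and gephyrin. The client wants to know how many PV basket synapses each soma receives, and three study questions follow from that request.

**Question 1. Is the first staining round enough, given such thin sections?**

No. Even at this resolution, between about a fifth and a third of inhibitory synapses on pyramidal somata show no gephyrin, a larger share than on dendrites. Those with gephyrin have boutons of roughly double the volume, so PV–gephyrin pairs give a low count skewed towards large terminals. Accepting every touching PV profile would instead include boutons that synapse elsewhere.

**Question 2. How should the synapses be identified?**

Add rounds for GAD, VGAT, synapsin and the GABA-A receptor α1 subunit, then align the images and reconstruct each soma. Without looking at gephyrin, list all PV-positive, VGAT-positive boutons touching it. Vary the minimum size to see its effect, as a high minimum mainly removes gephyrin-negative boutons.

Accept a synapse when GAD, VGAT and synapsin coincide on at least two consecutive sections, with adjacent α1 on at least one, lying between the bouton and that soma. Then inspect every section through the contact and record gephyrin as detected or undetected. Undetected gephyrin may simply be scarce, and does not mean the synapse is silent.

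**Question 3. What should be reported and checked?**

Give appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each cell and animal. Do not use a standard multiplier, because the fraction depends on the cell and method. Expect around 100 appositions in layer 2/3 or 125 in layer 5, with gephyrin at most verified synapses but well short of all. Resist adjusting thresholds to close that gap. Strong gephyrin at dendritic synapses in the same sections argues against staining failure.

These expectations rest on little material, and other labs report mixed results. Check them locally by examining some negative contacts with serial electron microscopy before presenting absolute numbers.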